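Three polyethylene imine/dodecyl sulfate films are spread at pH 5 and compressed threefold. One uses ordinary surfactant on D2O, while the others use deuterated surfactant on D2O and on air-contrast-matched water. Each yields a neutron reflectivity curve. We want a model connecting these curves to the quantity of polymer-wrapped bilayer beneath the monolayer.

Reflectivity follows from layer thicknesses and scattering length densities, ρ(c) = Σφᵢ(c)ρᵢ(c), for contrast c and component volume fractions φᵢ. Full sharing assumes that φᵢ is independent of c. If isotopes alter assembly, φᵢ(1) = φᵢ(2) does not fix φᵢ(3): roughly 40% coverage can become undetectable with deuterated surfactant on D2O. There, surfactant nearly matches solvent, so the wrapping dominates the patch signal.

Hence simulate and fit both bilayer and wrapping fractions per contrast, including zero, while sharing thicknesses and monolayer parameters. Keep this only if clearly better. Zero means unresolved, with its cause unproven, so check using repeat films and ellipsometry.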